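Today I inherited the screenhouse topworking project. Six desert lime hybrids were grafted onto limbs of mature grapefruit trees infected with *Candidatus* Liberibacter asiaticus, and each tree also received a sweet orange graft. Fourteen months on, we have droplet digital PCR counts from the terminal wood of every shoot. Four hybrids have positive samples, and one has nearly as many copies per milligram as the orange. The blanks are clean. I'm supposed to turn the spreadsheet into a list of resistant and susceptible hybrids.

Before sorting that column, I need to ask where the copies came from. Each grapefruit tree is effectively a large infected rootstock that may be loading the grafts' phloem with bacteria. Digital PCR counts their DNA precisely, but an imported or dead cell lights up a droplet as well as one that grew there. A shoot can be positive at its tip, occasionally at control levels, yet have negative leaves and pass on no infection. So all four hybrids are unresolved, including the one with the high count.

I'll do the following, treating the orange grafts identically.

First, I'll confirm infection in each supporting limb. Then I'll collect midribs and young flush, bagged apart from wood, and repeat that over two years if possible. Ct cutoffs don't apply to droplets, so I'll set the detection threshold using healthy tissue and blanks.

While the trees are still vigorous, I'll graft two 3–5 cm pieces of apical budwood from each shoot onto healthy sweet orange, assaying a portion of each. The recipients get tip-pruned at three months, and their leaves get tested at 12 and 24 months. I'll also root spare cuttings and test their leaves after ten months away from the grapefruit. Anything that fails to take is a missing value.

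Only then will I cut each shoot to 5 cm above its union and test the new leaves at 30 days. That flush should draw bacteria in, giving susceptibility a good chance to show.

Reproducibly infected leaves, or transmission like the orange's, will mean susceptible. Negative leaves, regrowth, and recipients, with positive controls, will mean apparently resistant, with any stem DNA noted and monitored. The approach has little evidence behind it beyond a few genotypes on one rootstock, so the orange grafts are my check that it works on these trees. I still won't be able to exclude slight or transient infection.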